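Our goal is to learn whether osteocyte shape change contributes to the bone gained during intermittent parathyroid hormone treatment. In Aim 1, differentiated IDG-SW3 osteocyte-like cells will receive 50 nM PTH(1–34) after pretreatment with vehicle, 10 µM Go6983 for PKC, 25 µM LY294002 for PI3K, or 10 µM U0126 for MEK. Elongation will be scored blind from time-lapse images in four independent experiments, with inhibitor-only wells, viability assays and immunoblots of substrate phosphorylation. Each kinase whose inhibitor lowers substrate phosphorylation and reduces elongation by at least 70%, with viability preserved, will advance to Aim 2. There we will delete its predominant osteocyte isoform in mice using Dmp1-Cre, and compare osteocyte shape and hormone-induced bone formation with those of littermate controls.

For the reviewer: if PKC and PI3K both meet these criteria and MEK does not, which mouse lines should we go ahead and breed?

The advancement rule treats reduced substrate phosphorylation and reduced elongation as proof that one caused the other. The immunoblot shows that a compound reached its intended kinase, but it would look the same if elongation had been blocked through another target in the same cells.

That is a substantial risk at these doses. At 25 µM, LY294002 can inhibit mTOR, CK2 and BET bromodomain proteins as well as PI3K. Go6983 inhibits several purified PKC isoforms at nanomolar concentrations, so 10 µM leaves considerable room for action on other kinases. Elongation requires receptor signalling, altered actomyosin tension and remodelled adhesions, and interference with any of these would give the same score. In particular, PTH signals strongly through cAMP and PKA, and dampening that route could block elongation while the PKC or Akt blots fell exactly as hoped.

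The existing controls answer other concerns well. Blind scoring addresses observer bias, viability assays exclude dying cells, and inhibitor-only wells reveal changes in resting shape. However, a living cell that has been made unable to change shape could pass all three. A negative U0126 result argues against a general effect of pretreatment, but says nothing about the selectivity of two unrelated compounds.

Even if both drugs act through their intended families, they do not identify a gene. Each inhibits several isoforms, and the most abundant may be dispensable or covered by another. A mouse lacking it could then show normal osteocyte shape and normal bone gain, and a year or more of breeding would have left the central hypothesis untested. Either kinase may well be involved, but I am confident that these results would be too weak to choose a floxed allele.

I would breed neither line yet. The applicants should first deplete the exact PKC and PI3K isoforms they propose to delete, using inducible knockdown after IDG-SW3 differentiation so that impaired maturation cannot mimic a lost response, and confirm any effect by restoring a knockdown-resistant copy. They should then breed a Dmp1-Cre line only for an isoform whose loss reproduces the block of elongation.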